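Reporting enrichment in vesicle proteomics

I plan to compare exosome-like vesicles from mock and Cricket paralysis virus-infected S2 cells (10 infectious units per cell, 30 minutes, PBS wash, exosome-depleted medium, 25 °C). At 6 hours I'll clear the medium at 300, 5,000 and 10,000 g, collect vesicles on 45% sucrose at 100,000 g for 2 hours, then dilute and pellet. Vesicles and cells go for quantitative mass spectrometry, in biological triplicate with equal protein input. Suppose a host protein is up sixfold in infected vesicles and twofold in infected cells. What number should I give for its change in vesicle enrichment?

Cricket paralysis virus is lytic, so the detail to check is the harvest time. If many infected cells had already burst, their contents could enter the preparation and make a host protein look selectively exported.

At 6 hours and 25 °C, that is unlikely. Ten infectious units per cell gives a nearly synchronous infection, and at this point S2 cells are making viral protein and assembling progeny but are still largely intact. Extensive lysis comes several hours later. The wash removes most of the unbound inoculum, and the clearing spins remove dead cells and large fragments. Free virions, at roughly 1.34 g/mL, are also denser than 45% sucrose, at about 1.20 g/mL, so they tend to enter the cushion while vesicles collect on top. There is little reason to think that lysis accounts for your increase.

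The number to give is a threefold increase in vesicle enrichment. Enrichment is abundance in vesicles relative to abundance in cells, so its change is the sixfold vesicle change divided by the twofold cellular change. That is 3, or about 1.58 on a log2 scale. The protein's rise in the cells would by itself predict a doubling in vesicles, and you see three times that.

Calculate this log ratio for each biological replicate and report the mean with its confidence interval, alongside the two underlying changes. With equal protein input, the figure describes the protein's share of vesicle protein relative to its share of cellular protein.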